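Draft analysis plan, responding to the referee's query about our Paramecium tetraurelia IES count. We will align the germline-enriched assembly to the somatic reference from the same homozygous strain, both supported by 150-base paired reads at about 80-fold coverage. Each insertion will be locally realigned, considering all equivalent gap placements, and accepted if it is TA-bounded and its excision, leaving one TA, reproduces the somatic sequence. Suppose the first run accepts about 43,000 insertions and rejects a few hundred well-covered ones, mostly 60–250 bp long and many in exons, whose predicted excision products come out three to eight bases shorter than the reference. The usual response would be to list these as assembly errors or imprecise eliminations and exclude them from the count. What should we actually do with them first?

Assembly error is possible, but good coverage and a consistent deficit of three to eight bases fit random mistakes poorly. Allelic differences are unlikely in the same homozygous strain. Imprecise elimination mainly affects larger, repetitive regions and leaves heterogeneous junctions, which would be costly in exons. Alternative TA boundaries can shift a junction, but a single excision that reproduced the reference should already have been found by considering equivalent gap placements.

The alignment itself, however, does more than locate insertions. Its gap-opening penalty favours one long gap over two gaps separated by a few matching bases, and the acceptance rule then assumes one IES per insertion. If two IESs flank a tiny retained segment, they can be merged, and excising the whole block removes that segment too. The predicted product would be short by exactly the retained bases, including the additional TA. Sliding a single gap cannot repair this.

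That reading fits the direction and size of the discrepancy. It also fits the lengths, since IESs have a minimum of about 26 bp and 60 bp is roughly the smallest block that could hold two plus a spacer. Exonic positions are unsurprising if both excisions are precise.

The rejected loci should therefore first be realigned allowing two excisions. Each insertion should be searched for the missing bases, positioned so that they separate two TA-bounded segments of plausible IES length whose removal, leaving one TA each, reproduces the somatic sequence exactly. Because such short matches arise easily in AT-rich DNA, the success rate and the fit of the new internal ends to the TAYAGYNR consensus should be compared with shuffled controls. The retained bases should also be confirmed in raw somatic reads.

Closely spaced pairs are the likely explanation for many of these loci, though unproven until this test is run. Supported cases should count as two IESs each, with the remainder reported as unresolved.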